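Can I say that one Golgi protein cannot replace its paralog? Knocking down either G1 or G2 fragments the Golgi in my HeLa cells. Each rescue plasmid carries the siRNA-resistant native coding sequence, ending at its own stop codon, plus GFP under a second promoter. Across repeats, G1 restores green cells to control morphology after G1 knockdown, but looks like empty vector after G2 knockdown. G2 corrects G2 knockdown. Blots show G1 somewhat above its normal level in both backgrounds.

Rescue data reflect whatever protein the plasmid actually makes, and how much of it the cells receive. When that protein is a fusion, the tag may spare enough function for self-rescue while preventing it from replacing a paralog. A failed cross-rescue then has to be repeated without the tag.

Your coding sequences end at their own stop codons, and GFP comes from another promoter. The cells are green, but G1 has nothing attached to it, so you can read the result in the usual way.

The necessary controls are there. G1 corrects its own depletion, so it is functional. The blot shows that it is adequately expressed where it fails. G2 corrects the G2 knockdown, so that defect is reversible and attributable to losing G2. You also have both empty-vector and normal cells for comparison.

Go ahead and write: "At the expression level tested, G1 did not replace G2 in maintaining Golgi morphology in HeLa cells, supporting a G2-specific function." Whether G2 can replace G1 is a separate question, as is any other readout.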